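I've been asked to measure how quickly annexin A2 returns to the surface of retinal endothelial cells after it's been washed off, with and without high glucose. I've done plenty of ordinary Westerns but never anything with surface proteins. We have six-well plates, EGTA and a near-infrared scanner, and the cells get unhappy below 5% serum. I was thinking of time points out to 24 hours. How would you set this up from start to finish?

I'd strip with EGTA, allow recovery, then blot a second EGTA wash, which collects the returned annexin A2.

Pretreat confluent wells for about 72 hours with 5.5 mM glucose, 25 mM glucose or a matched mannitol control, keeping 5% serum. Rinse, strip for 20 minutes in cold calcium-free buffer with 5 mM EGTA, rinse again and restore each medium.

Plasmin and a chymotrypsin-like activity, probably from serum, can each clip annexin A2 from 36 to about 33 kDa, so blocking one may not suffice. Pilot recovery with and without 30 µM fresh chymostatin plus 0.66 µM α2-antiplasmin. Blot the medium too, since plasmin inhibition can increase release.

Harvest separate wells at 0, 0.5, 1, 2, 6 and 24 hours, alongside unstripped controls. Rinse off serum with calcium-containing buffer, elute in 400 µL EGTA buffer, spin out cells and TCA-precipitate. Lyse the monolayer too.

Use a C-terminal antibody and include fragments in your totals. Scan within the linear range, normalize eluates to lysate protein, and plot percent of unstripped signal across three experiments. Probe eluates for GAPDH to catch leakage. If bands are faint, pool wells or use surface biotinylation.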